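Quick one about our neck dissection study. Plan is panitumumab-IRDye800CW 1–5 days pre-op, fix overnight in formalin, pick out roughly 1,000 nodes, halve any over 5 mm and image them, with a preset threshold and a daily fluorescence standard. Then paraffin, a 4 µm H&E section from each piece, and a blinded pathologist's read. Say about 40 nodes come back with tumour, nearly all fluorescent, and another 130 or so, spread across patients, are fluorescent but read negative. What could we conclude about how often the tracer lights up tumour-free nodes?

I'll follow one labelled antibody. It circulates for days, binds EGFR on tumour cells and is internalised, leaving dye behind. It also leaks into tissue around the primary and drains to nearby nodes, where it can linger in sinuses or be taken up by macrophages. So it has ordinary ways of lighting a node without meeting tumour there. Overnight formalin crosslinks it largely in place, and imaging comes before the solvents and hot wax, so I expect the signal to reflect where it was at surgery.

Could it instead be bound to a deposit that the blade never reaches? A 4 µm section samples about a thousandth of a piece a few millimetres thick, so small metastases can certainly be missed. But to explain even half of the 130, I would need 65 hidden positive nodes, more than the 40 found. Extra levels and cytokeratin staining typically reveal tumour in only a few percent of routinely negative neck nodes at most. Allowing roughly 1–2% of 960, and generously putting every one in the fluorescent group, I get 10–20 nodes. The deposits easiest to miss also hold the least antibody and are least likely to push a whole node over threshold. With the signals spread across patients, one unusual neck cannot explain them either.

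I would conclude that the tracer lights up about 130 of 960 histologically negative nodes, or roughly 14%, giving about 86% specificity at this threshold and dosing window. Most are very likely true false positives, and my generous allowance for missed tumour only lowers the rate to about 12%. Only about a quarter of fluorescent nodes contain demonstrated tumour, so the tracer looks useful for choosing which nodes to examine closely, but fluorescence alone does not establish metastasis.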